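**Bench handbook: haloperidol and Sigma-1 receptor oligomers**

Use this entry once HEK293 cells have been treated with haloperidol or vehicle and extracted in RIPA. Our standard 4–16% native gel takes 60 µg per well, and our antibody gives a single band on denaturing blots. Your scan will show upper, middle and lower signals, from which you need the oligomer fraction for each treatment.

1. Set the upper signal aside as probable background, because clean denaturing blots cannot establish native specificity.
2. Run knockout beside wild-type lysate. Keep only regions the knockout lacks, since background inflates oligomer estimates. This check matters most, as the pattern is documented in only one system.
3. Repeat at 25 µg to reduce upper background. Fading alone is inconclusive.
4. Confirm assignments by treating live cells with 2 µM BD-1047 for three hours. This antagonist should shift lower protomers (P) into middle oligomers (O).
5. Calculate O/(O+P) within each lane, so background cannot mute haloperidol's effect.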